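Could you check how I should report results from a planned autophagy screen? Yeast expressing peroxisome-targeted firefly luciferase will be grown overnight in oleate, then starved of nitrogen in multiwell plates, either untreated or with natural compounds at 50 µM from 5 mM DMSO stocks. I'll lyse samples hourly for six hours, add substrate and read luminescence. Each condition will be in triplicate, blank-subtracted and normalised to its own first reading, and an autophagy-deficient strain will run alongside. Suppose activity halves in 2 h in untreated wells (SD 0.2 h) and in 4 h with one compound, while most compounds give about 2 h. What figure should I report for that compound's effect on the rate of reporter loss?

Your luminescence reflects the amount of active luciferase in each lysate, together with anything that alters the light reaction. DMSO is one candidate, since the compound wells contain 1% and the untreated wells have none. But that is a low concentration for yeast and luciferase, and any constant effect on brightness cancels when you normalise to the first reading. To explain your result, it would have to double the half-life, yet most compounds carry the same DMSO and still give 2 h. Those wells effectively serve as vehicle controls.

The compound itself might inhibit luciferase or absorb its light, as some natural products do. Again, a constant proportional loss cancels, provided the compound is present at the first reading and the signal stays well above the blank. A compound could also stabilise the enzyme against loss unrelated to autophagy, which would be a real slowing with a different cause. Your autophagy-deficient strain sizes that possibility: if its signal stays nearly flat, there is too little such loss to account for a twofold change. Either way, the figure for reporter loss would stand.

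Report that the compound reduced the rate of reporter loss by about 50%, to 0.5 times the control rate, with the half-life rising from 2 h to 4 h. For approximately exponential decay, the rate constant is ln 2 divided by the half-life, so it falls from about 0.35 to 0.17 per hour. The shift is far beyond the 0.2 h control scatter. Take the confidence interval from fits to the replicate time courses, and if you also want an autophagy-specific figure, subtract the deficient strain's matching rate from each before taking the ratio.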